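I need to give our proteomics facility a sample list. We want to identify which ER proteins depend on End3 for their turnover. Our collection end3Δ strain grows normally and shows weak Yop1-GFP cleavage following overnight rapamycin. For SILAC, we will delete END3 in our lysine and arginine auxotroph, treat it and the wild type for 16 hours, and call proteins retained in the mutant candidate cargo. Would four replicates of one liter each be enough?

Hold the booking, because the new mutant is likely to die extensively during that treatment. Your cargo list would then reflect differences between dying and living cultures, however many liters you grew. Normal growth is unexpected for end3Δ, so the collection strain is probably suppressed and is a poor guide to your remake.

1. Compare fresh deletions, the collection strain and their parents on plates at permissive and high temperatures. If only the fresh deletions are heat sensitive, trust their behavior. This is indirect evidence of suppression.

2. Measure their dead fraction in labeling medium early and late in rapamycin. The expectation of heavy death is qualitative, so let this pilot set the window. If they remain viable, your design can stand.

3. If they die, deplete End3 together with Pan1 through auxin-inducible degrons. Try 250 µM auxin for 90 minutes ahead of 200 ng/mL rapamycin, and confirm that both proteins disappear. Include solvent-only cultures and an untagged strain given auxin.

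4. Use those cells to test the early requirement, as they may not last overnight either. Score the percentage of Atg11 puncta positive for Atg40 at zero and three hours, looking for a blunting of the normal, roughly threefold increase. Simply moving the proteomics to three hours is unlikely to work, because little ER will have been degraded.

5. Seek cargo in milder mutants of the pathway, such as osh2Δ osh3Δ or scs2Δ scs22Δ, which tolerate 16 hours. First confirm their survival in your medium and their defect by blot, calculating free GFP / (free GFP + intact fusion) relative to wild type.

6. Verify bulk autophagy with Pho8Δ60, so that retained proteins do not merely reflect general failure.

Then submit wild type and a validated milder mutant, each untreated and treated. Describe the hits as candidate cargo of the pathway, since their dependence on End3 itself will remain an inference.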